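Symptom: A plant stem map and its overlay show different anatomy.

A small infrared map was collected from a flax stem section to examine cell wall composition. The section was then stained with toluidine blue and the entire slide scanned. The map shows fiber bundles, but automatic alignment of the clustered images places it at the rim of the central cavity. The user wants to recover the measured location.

Both instruments record empty slide alongside tissue. Mutual information (MI) rewards walls consistently overlying emptiness, even when background has its own class.

Identify background in both images, using raw absorbance for infrared, and maximize restricted mutual information: MI + m·log(1−α) + b·log(1 + αm/b). Here m and b are the fractions empty in exactly one image and in both. Use α = 0.25 and one logarithm base, dropping the last term when b = 0. This softly penalizes tissue–background pairs while leaving tissue pairings free. Evidence for plants is lacking, so check that bundles align.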